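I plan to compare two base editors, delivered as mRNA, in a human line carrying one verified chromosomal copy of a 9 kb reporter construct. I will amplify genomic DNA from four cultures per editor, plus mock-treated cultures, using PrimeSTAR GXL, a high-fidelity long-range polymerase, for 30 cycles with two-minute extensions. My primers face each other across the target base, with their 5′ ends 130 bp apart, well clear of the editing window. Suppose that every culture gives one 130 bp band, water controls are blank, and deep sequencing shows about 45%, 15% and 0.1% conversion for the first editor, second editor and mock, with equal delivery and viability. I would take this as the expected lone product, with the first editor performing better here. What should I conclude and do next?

Your percentage is the share of sequenced molecules carrying the conversion, so it reflects editing as long as those molecules come from the chromosomal target and both versions are copied about equally well.

Could another template contribute? Leftover plasmid can distort this sort of measurement, but you delivered mRNA, and the reporter is a verified single chromosomal copy. Could the long extensions make a hidden product? A long-range polymerase can travel around a circle or between tandem repeats, but you have neither. Your primers face inward across one site, so the extra time has no obvious second product to favour. The single band and blank water controls agree with that.

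Could the edit change its own chance of being counted? The primers lie clear of the editing window, and a substitution should barely affect amplification of 130 bp. Unrepaired deaminated bases can hinder some proofreading polymerases, but these are transient intermediates that become ordinary base pairs as cells repair and divide. At a normal harvest a few days after delivery, they are an unlikely source of a threefold gap. Deletions removing a primer site would also go unseen, but turning a true 15% into 45% would require losing two thirds of all alleles, all from the unconverted pool. That is implausible for base editors.

Finally, polymerase and sequencing errors are bounded by the mock at 0.1%, far below either result. Delivery and viability are equal, and four cultures per editor let you see the variation between cultures directly.

None of these alternatives holds up, and I am confident in your reading. The band is the expected product, and the first editor gives about three times as much conversion as the second, a difference of 30 percentage points, at this target in this line under these conditions. Report the individual culture values with an interval for the difference, and take the first editor forward. The PCR needs no change and the comparison needs no further control.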